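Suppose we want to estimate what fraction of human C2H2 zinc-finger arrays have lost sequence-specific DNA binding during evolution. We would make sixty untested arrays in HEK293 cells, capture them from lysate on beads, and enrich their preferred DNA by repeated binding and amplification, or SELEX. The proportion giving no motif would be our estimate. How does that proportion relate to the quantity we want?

Every blank here would come from HEK293 lysate. A motif requires both a binder and a successful assay. If b is the fraction that bind and r their recovery rate, the blank fraction is 1 − br, which equals 1 − b only when recovery is perfect.

For human C2H2 arrays in bead SELEX, br is below one fifth with lysate but about one half with wheat germ extract, probably owing to the expression system. Blanks therefore include real binders.

Start in wheat germ, retry failures in lysate, and report confirmed binders as a minimum, leaving the remainder unresolved.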